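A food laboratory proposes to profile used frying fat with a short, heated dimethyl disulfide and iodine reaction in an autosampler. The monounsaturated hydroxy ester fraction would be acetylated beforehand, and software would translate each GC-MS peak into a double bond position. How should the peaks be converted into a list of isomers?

Each peak records a reaction product, whose sulfur positions govern its fragments. Over four days at room temperature, certain trans monounsaturated allylic acetates produce predominantly two mono(methylthio) thioethers apiece. Two peaks can therefore represent one parent, located only to a three-carbon unit. Placing its oxygen in a separately hydrogenated portion leaves two carbons for the double bond.

Heating may change the products, so put methyl 8-acetoxy elaidate through the autosampler without hydrolysis. Unless bis adduct (mass 448) dominates over thioethers (342) and tris products (436), build the isomer list from both portions.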